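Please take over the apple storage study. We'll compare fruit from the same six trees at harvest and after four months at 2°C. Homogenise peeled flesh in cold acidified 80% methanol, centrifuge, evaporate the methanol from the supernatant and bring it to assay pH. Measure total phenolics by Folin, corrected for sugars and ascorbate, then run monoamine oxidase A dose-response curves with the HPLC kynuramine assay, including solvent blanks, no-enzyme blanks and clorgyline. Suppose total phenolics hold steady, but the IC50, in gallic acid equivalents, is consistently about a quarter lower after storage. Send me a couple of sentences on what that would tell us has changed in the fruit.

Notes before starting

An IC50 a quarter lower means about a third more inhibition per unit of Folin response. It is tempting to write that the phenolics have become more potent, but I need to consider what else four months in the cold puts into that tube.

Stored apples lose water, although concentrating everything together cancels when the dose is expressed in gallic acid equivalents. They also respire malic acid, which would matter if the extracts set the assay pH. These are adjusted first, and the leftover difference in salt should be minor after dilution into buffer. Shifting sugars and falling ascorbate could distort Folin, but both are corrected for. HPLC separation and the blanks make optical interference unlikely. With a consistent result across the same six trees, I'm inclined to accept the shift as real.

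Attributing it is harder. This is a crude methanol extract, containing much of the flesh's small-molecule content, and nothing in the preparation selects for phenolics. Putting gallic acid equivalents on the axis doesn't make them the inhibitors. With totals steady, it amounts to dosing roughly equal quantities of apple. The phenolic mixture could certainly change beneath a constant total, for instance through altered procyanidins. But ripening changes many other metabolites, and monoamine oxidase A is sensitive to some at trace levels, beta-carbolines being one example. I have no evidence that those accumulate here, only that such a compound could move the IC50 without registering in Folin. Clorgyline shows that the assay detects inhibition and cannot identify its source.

Can I even assume the tube holds only small molecules? Methanol and one spin are all that remove protein, and the flesh's water dilutes the solvent. What survives can't be reasoned out, but has been examined experimentally in apples, though the evidence is limited. Such extracts can retain substantial thaumatin-like protein, and that fraction itself inhibits MAO-A. I don't know whether storage changes it.

I'll send this: "Stored flesh would have about a third more extractable MAO-A inhibition per unit of phenolics, but crediting the phenolics is risky, because co-extracted thaumatin-like protein or another constituent could have changed instead. I'd check both extracts on a reducing Coomassie gel for a band near 33 kDa and, if it is there, assay the protein and phenolic fractions separately after gel filtration."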